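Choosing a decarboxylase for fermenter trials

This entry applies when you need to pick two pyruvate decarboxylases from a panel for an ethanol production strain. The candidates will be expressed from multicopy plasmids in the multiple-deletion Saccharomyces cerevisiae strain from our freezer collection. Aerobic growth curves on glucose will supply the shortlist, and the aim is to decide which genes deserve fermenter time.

1. Grow replicates of the wild-type parent and of the host carrying empty vector, the native gene or a weak but working enzyme, all in screening medium. An inherited host can limit growth so much that a roughly 30-fold activity gap disappears, and the native control alone will not warn you.

2. Shortlist by growth if native rescue clearly outpaces the weak enzyme and reaches most of the parent's rate. Around 70% can be enough. Back up borderline outcomes with activity assays, because the order is less secure.

3. If the rescues match, shortlist by activity in extracts. Otherwise you could spend fermenter time on a poor enzyme.

4. If you need growth rankings and native rescue lags far behind the parent, remake the deletions with Cas9 in a healthy strain and return to step 1. This has worked, though it has not been tested against other fixes.

5. Measure activity and ethanol production for the finalists, since growth is only a loose guide in any host. Send forward the two that do best on those measurements.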